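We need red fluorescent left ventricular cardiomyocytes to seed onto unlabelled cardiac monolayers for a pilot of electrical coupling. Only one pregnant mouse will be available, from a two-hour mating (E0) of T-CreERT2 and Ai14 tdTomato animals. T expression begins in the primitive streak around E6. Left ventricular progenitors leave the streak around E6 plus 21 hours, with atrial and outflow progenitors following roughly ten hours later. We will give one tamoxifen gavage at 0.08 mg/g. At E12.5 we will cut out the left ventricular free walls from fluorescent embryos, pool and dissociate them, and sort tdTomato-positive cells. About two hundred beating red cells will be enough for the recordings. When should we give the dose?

The cells you want express T while they are in the streak and switch it off after leaving, at around E6 plus 21 hours. Active drug therefore has to reach them before then, while they still contain CreERT2. Gavaged tamoxifen needs absorbing and converting to its active metabolites, so I would expect recombination to build over roughly six to twelve hours and continue for a day or so.

Dosing at the moment of exit would put the strongest exposure on the atrial and outflow progenitors and risk leaving the left ventricle poorly labelled. Going much earlier, before T comes on, would spend part of the exposure on embryos with little enzyme to activate. That points to dosing about half a day before the ventricular cells leave.

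The drug will probably linger long enough to label later progenitors too, but that costs you little. Your dissection supplies the regional identity, since atria and outflow tract are cut away. There is no reason to sacrifice yield for a narrow pulse, especially with only one litter.

The two-hour mating limits uncertainty about conception. Littermates will still differ by several hours in development, but a broad exposure should cover that. Some red cells will be endocardial or other nonmuscle cells, though choosing beating cells deals with this. Tamoxifen can compromise a pregnancy, but a single moderate dose with collection at E12.5 is a reasonable risk. Each free wall should hold thousands of myocytes, so even partial labelling in a few embryos ought to cover your losses during sorting and plating.

I would give the gavage at E6 plus 8 hours, which is 152 hours after the midpoint of the mating. As the one precaution, sort gently through a wide nozzle, because cell survival seems likelier to limit you than labelling. I am fairly confident that this timing will supply two hundred beating red cells if the pregnancy holds, and an hour or two either way should make little difference.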